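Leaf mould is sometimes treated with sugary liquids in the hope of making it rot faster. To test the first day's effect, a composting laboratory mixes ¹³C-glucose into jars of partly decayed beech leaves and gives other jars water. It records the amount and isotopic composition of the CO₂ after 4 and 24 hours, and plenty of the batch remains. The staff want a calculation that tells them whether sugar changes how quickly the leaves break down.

Start with where the gas comes from. Its atom% ¹³C, A, is a weighted average of glucose carbon and leaf carbon, whose signature the controls supply. Solving that mixture gives:

Leaf CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts only leaf carbon that was respired. Microbes may burn sugar instead while still digesting leaves for nitrogen, so leaf CO₂ can fall as nitrogen release climbs severalfold. Judging breakdown therefore requires both fluxes.

Ammonium-N per unit mass, M, changes through production p and consumption c, so dM/dt = p − c. Concentration alone cannot separate them. Now label the pool with ¹⁵N to an atom% excess E. Consumption removes label proportionally, leaving E unchanged, whereas production dilutes it. Hence dE/dt = −pE/M. Integrating at constant rates gives gross mineralisation:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For unchanged M, this becomes (M/t) × ln(E₀/Eₜ).

1. Alongside fresh gas jars, prepare three extraction sets covering every treatment, control and replicate at equal moisture. Ideally, span about 20–1,300 mg glucose/kg.
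2. Mix 99 atom% ¹⁵NH₄Cl into the extraction jars at about 3 mg N/kg. Larger additions can weaken the response.
3. Extract one set immediately and the others at the 4-hour and 24-hour gas samplings. Shake 10 g with 50 mL of 1 M KCl for an hour, then filter.
4. Diffuse ammonium onto acid traps with MgO for about three days, and determine M and E.
5. Subtract control values from each flux separately.

The derivation assumes that consumed label never returns, so stop at about a day and compare intervals. Pilot the top dose, shortening the interval if ammonium runs low.

Matching directions support faster or slower breakdown. Less leaf CO₂ with more mineralisation means decoupling and cannot establish a slowdown. Extra ammonium might also come from microbial turnover or selective use of nitrogen-rich compounds. Evidence for this behaviour is narrow and comes from soil, so let the paired measurements show whether leaf mould shares it.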